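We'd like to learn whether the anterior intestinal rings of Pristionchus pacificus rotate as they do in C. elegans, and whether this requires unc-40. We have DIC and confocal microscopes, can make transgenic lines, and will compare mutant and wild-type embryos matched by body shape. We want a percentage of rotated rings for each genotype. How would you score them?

Many people would worry that slow mutants will simply be too young, but matching by shape rather than clock time allows for a general delay.

The more consequential choice is what you accept as evidence of movement. An easily seen feature may reach its normal state without the full process occurring, and then failures get counted as successes. Plant geneticists meet this when Arabidopsis chromosomes look repaired in the first meiotic division but fragment in the second, probably because cohesion had held the pieces together.

Your easily seen feature will be the nuclei. In C. elegans they can occupy dorsal and ventral positions within cells that never left the sides, so that an almost fully penetrant unc-40 defect seems slight. I can only suspect this in Pristionchus, but it could lead you to dismiss a gene that is essential for rotation.

Build lines with gut membranes in one colour and all membranes in another. Film wild type first, since timing and handedness may differ between species. Reslice across each ring, and draw the midline from the ventral neurons to the hypodermis between the dorsal muscles. Score rotation when both cell boundaries have circled the same way, centring one cell dorsally and one ventrally. Start before any turning, with frames about eight minutes apart, so you can identify the original right cell and list reversals separately.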